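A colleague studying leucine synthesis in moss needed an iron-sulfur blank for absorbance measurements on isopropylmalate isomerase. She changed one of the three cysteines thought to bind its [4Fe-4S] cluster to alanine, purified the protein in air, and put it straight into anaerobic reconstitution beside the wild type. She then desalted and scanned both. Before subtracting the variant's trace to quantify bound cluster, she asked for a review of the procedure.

A three-cysteine site missing one ligand can reconstitute to almost wild-type absorbance and retain over half its activity. Her subtraction could therefore erase real cluster signal. She should scan fresh preparations after equal air exposure and again after reconstitution, each time dividing the variant's A410/A280 by the wild type's. A low ratio that climbs toward one suggests refilling. Double and triple substitutions should then test for progressive loss, with a folded, reconstituted triple as the candidate blank. Such tolerance is documented in few proteins, so she needs this check on hers.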